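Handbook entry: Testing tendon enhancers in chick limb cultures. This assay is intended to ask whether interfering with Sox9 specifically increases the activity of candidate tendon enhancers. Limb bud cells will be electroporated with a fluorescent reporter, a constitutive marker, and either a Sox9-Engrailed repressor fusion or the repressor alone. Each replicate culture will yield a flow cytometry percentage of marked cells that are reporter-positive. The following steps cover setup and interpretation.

1. Add two or three reference enhancers from different cell types unrelated to tendon. This step matters most, because beating the repressor alone shows only that the fusion changes a reporter. In embryonic chick retina, an Onecut1-Engrailed fusion raises several enhancers roughly 2- to 4-fold, including one from an unrelated cell type. It is not known whether this limb assay behaves similarly, but the extra plasmids are cheap. Use more than one, since a lone flat reference can miss a shared rise.

2. Clone the references into the candidates' backbone, so that vector differences do not confuse the comparison. Do not substitute an enhancerless reporter, which can remain silent while working enhancers rise.

3. Confirm that each reference gives countable positive cells at your harvest time. Dividing by a percentage near zero produces erratic fold changes.

4. Electroporate every reference and candidate with the marker and each effector, in parallel replicate cultures. Harvest them together, so that timing cannot explain a difference.

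5. Gate on marker-positive cells, which restricts the count to cells that received DNA, and record the percentage expressing the reporter. For each reporter, calculate fold change = mean percentage with fusion / mean percentage with repressor alone.

6. Inspect the references before adjusting anything. A broad rise could be a real consequence of blocking the factor, so automatic division could remove true responses.

7. Act on the pattern you find. If every reference is flat, judge candidates by the ordinary comparison with repressor alone. If the references disagree, there is no common background to use, so test whether an independent Sox9 knockdown also raises any important candidate. If they rise together, try first dividing the candidate's fold change by theirs. A confidence interval wholly above 1 shows a greater response, which implies specificity only if the references reflect a background the candidate shares. Where the references rise just as much, record the candidate as increased and make no tendon-specific claim.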